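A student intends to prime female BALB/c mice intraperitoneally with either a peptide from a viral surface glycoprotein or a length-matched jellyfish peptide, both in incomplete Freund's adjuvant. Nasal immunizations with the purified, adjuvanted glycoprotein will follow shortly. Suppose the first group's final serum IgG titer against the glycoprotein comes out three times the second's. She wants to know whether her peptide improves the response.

1. Would that result demonstrate improvement?

No. At least one unrelated peptide lowers such titers about threefold, so an unchanged response could give the same ratio. How many controls do this is unknown.

2. What would distinguish the possibilities?

She needs an adjuvant-only group taken through the full regimen, followed by ANOVA on final log titers, with confidence intervals against that group.

3. What should she claim?

With two groups, she should report only a difference and repeat. She should claim improvement only if her peptide exceeds both adjuvant alone and the jellyfish peptide.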